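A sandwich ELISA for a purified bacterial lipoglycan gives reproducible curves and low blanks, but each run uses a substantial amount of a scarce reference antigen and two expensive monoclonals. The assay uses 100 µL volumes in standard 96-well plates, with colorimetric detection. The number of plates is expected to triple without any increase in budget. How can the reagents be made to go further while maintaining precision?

Switch to high-binding half-area 96-well plates at 25 to 50 µL per well. They fit standard readers, and 50 µL gives about the same optical path as your current 100 µL. Using 30 µL for the antigen and both antibodies would cover three times as many plates.

1. Keep concentrations and incubation times unchanged initially. Use 50 µL of substrate, keep your usual proportion of stop solution, and block and wash with about 150 µL.
2. Protect precision by reverse pipetting, sealing plates and checking that the liquid covers each well bottom. Check washer alignment and aspiration height too.
3. Run a checkerboard titration of both monoclonals, since they are often used in excess. Try 0.5 to 4 µg/mL capture antibody against twofold dilutions of the detector.
4. Calibrate a working antigen lot against the scarce reference over at least three runs. Store it in single-use aliquots and reserve the reference for periodic checks.
5. Fill each plate, keeping duplicates, a standard curve and low and high controls.

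Before switching, compare both formats on three days, looking for control recovery of 80 to 120% and comparable CVs and quantification limits.

If half-area plates are impractical, 50 µL in standard wells with 100 µL of substrate halves consumption. A 384-well format saves more but needs a compatible reader and good liquid handling.

If your antibodies recognize lipoarabinomannan's arabinan termini, deacylation may cut antigen use severalfold, probably by removing masking esters. Try 0.25 M NaOH for two hours at 37 °C, neutralize, desalt and titrate beside untreated antigen. If adopted, treat standards and samples alike and validate in your matrix. Skip this if binding requires the lipid anchor or an ester.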